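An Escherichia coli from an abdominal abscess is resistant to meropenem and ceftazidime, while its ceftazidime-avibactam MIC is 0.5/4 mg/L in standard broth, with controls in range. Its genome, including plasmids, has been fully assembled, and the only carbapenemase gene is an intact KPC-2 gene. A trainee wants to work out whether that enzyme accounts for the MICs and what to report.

An MIC reflects how much drug escapes hydrolysis. KPC hydrolyzes meropenem and ceftazidime, so both MICs rise. Avibactam inhibits KPC, so adding it should restore ceftazidime's activity, as it does here.

Reasoning backward from that restoration can fail when an isolate also has, or instead has, a metallo-β-lactamase that underperforms in zinc-poor broth. That requires a gene encoding one, and this complete genome contains none.

It follows that the ordinary interpretation holds. Report a KPC producer susceptible to ceftazidime-avibactam, with no further mechanism testing.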